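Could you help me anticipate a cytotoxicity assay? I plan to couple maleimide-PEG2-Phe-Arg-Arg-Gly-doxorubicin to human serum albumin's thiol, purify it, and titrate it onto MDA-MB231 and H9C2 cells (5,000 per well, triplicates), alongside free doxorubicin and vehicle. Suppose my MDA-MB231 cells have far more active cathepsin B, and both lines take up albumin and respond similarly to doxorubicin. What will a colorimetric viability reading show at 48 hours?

I start with what the colour measures. Assuming a tetrazolium assay, it reports the reducing activity in each well, so both growth arrest and death lower it. Doxorubicin tethered to albumin cannot readily reach nuclear DNA, so a fall should require uptake and release.

Could albumin shield the peptide from cathepsin B? PEG2 is short, and cleavage of the intact conjugate may well be slowed. But lysosomes digest albumin itself, exposing the linker. Shielding would have to last for most of the 48 hours to hide the activity, which seems unlikely. I expect a lag, lengthened by the trimming of fragments such as Gly-doxorubicin.

What else gives colour? Doxorubicin absorbs around 480 nm and could inflate apparent viability in a WST or MTS assay. At 10 μM I estimate roughly 0.03 absorbance units against a vehicle signal near 1, so it matters mainly at the top doses, and matched cell-free blanks correct it.

If there were no selective release, I would see either two flat curves or, with residual unconjugated drug, similar toxicity in both lines. Free doxorubicin at 1% would mimic a conjugate a hundredfold less potent than the drug. Purification should keep this small, and it could not create selectivity between equally sensitive lines.

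I therefore expect the conjugate to reduce MDA-MB231 viability dose-dependently, with a higher IC50 than free doxorubicin when plotted in doxorubicin equivalents. H9C2 should stay much closer to vehicle, perhaps declining at the highest doses because it still has lysosomal proteases. Free doxorubicin should suppress both lines similarly. The size of the window needs measuring, and partial rescue of MDA-MB231 by CA-074Me would support cathepsin-dependent release as its cause.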